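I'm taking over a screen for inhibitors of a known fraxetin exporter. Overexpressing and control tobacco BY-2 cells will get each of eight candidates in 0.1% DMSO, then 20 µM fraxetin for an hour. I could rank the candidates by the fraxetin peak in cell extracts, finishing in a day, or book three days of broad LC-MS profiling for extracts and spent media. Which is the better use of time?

The one-day route assumes that a single form tracks the whole amount, in a system able to interconvert forms. Whatever loses the feature being detected simply falls out of the accounts. I know this from PTEN blots, where an antibody scarcely sees one oxidised version of the enzyme, probably through masking of its target site, and oxidation comes out too low.

What would fall out of my accounts is glycosylated fraxetin, the bulk of what control cells retain. I'd be scoring a rise in free fraxetin as blocked export. Yet an active exporter can itself raise free fraxetin while running down the conjugates. A real inhibitor might therefore lower the peak, and I'd discard it as a stimulator. A compound that merely blocked glycosylation might become my best hit.

I'll book the three days, because net export has to be judged from parent plus conjugates, inside and out. I'll equalise density and induction, freeze both fractions directly after filtration, and calibrate glycosides with fraxin. For each flask I'll check recovery and divide total cellular moles by the moles in cells plus medium. An inhibitor should push that fraction up towards the value in similarly treated control cells. If only the free-to-conjugate ratio moves, I'll suspect metabolism or compartmentation and won't score a hit.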